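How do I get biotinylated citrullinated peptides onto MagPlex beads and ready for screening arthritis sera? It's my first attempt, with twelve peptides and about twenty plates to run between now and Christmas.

I'd load them onto avidin-coated MagPlex beads, sold as MagPlex-Avidin, using one region per peptide. Include each peptide's arginine counterpart to show citrulline specificity, plus a biotin-only bead, making 25 regions.

1. Allow 2.5 million beads per region, enough for twenty plates at 1,000 per well with some spare.
2. Dissolve the peptides, using a little DMSO if needed. On a small scale, compare 0.1, 1 and 10 µg/mL in PBS with 1% BSA, at a million beads per mL, against known positive and negative sera.
3. Load each region separately at its best concentration, rotating for 30 to 60 minutes in the dark.
4. Wash three times, block with about 25 µM free biotin for 15 minutes to limit peptide transfer, and wash again.
5. Freeze the regions separately straight away, in single-run aliquots at minus 80°C in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, since signals from avidin-captured antigens can drift up or down over weeks at 4°C. Thaw and mix them on the day, and don't refreeze.
6. Incubate with serum at 1:100 for an hour, wash, and detect with PE anti-human IgG at 2 to 4 µg/mL for 30 minutes before washing and reading.

Set cutoffs from healthy sera, using the citrulline minus arginine signal. Run an aliquoted anti-CCP-positive pool on every plate to catch drift. Loaded beads generally tolerate one thaw, but check yours during step 2 by comparing beads frozen overnight with refrigerated ones. For any peptide that fails, refrigerate the beads and load fresh ones monthly until you know they keep longer.

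Coupling NeutrAvidin to plain MagPlex beads with EDC and sulfo-NHS is a good alternative if you can't get enough precoated regions in time.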